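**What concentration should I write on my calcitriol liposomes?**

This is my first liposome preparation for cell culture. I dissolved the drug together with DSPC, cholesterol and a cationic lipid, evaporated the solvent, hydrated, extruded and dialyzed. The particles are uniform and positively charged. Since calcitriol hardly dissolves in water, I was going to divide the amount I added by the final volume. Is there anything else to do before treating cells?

DSPC is the ingredient that matters here. Combined with cholesterol, it carries only around 2% of film-loaded calcitriol through to the finished product, so your label could be fifty times too high. Poor water solubility does not guarantee a place in the bilayer. The likely, though unproven, reason is that saturated chains pack too closely to admit the drug.

First, unless membrane rigidity is essential, start again with unsaturated DOPC, which holds on to around 60%. Going anionic will not fix DSPC. The new particles should have much the same diameter, polydispersity and zeta potential, which is why those readings cannot vouch for their contents.

Next, predict the micromolar concentration by multiplying the micrograms added by 2.4 and by the fraction retained, then dividing by the final milliliters. If 50 µg ends up in 1 mL, you get about 2.4 µM with DSPC and 72 µM with DOPC. Ask whether your cells can tolerate the volume and lipid needed for your top dose. DSPC preparations can still be biologically active, but getting much beyond 1 µM is usually impractical.

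Then measure what you made. Put aside one sample before extrusion and another after dialysis, and quantify calcitriol and lipid in both on a reversed-phase column. Loading efficiency is 100 × (final drug concentration × final volume) / (initial drug concentration × initial volume). Do the same calculation for lipid. If both fell equally, you lost vesicles, and if the drug fell much further, it loaded badly.

Finally, write the measured concentration on the tube and dose from that. Do this for every batch, because low loading is also erratic. Treat parallel wells with free calcitriol and with blank liposomes supplying equal lipid.

The support for these percentages is thin, and your drug-to-lipid ratio, cholesterol level or cleanup could shift them. Trust your assay, and rerun it on refrigerated stocks even if their size has not changed.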